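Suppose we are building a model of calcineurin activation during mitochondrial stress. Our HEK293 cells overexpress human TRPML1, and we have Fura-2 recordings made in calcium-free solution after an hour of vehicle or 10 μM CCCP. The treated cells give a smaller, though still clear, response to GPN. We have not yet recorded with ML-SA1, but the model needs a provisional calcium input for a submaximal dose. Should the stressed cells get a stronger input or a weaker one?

Give them a stronger one. Scaling down with GPN would capture only the store, whereas release rate is proportional to channel number times open probability times driving force. Oxidants generated during CCCP treatment keep TRPML1 opening more readily, which both leaks calcium and strengthens the agonist response, even with overexpression. Imagine twice the open probability at 70% of the driving force: release is 40% faster. To get your actual input, measure treated over vehicle peaks for each probe on separate coverslips. GPN down with ML-SA1 up suggests a tonically active channel.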